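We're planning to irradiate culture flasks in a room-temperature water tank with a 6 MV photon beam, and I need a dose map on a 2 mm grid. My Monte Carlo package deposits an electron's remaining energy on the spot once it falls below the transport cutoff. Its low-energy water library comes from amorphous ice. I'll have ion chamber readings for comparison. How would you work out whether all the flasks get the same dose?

The usual treatment deposits slow electrons' energy locally, and its shortcoming is that it says nothing about their final nanometres of travel. If you needed those distances, for example to model spur chemistry, the ice library would matter. Its elastic values with isotropic scattering send slow electrons farther than radiolysis implies, and a constant multiplier leaves low and high energies fitting poorly. You would then start from liquid-derived paths with matching angles and check both sets in your package, because results differ among labs.

Your voxels, though, are 2 mm wide. A stopping position wrong by even tens of nanometres is off by only about a hundred-thousandth of a voxel, so changing the low-energy elastic data would make no useful difference.

Model the beam, tank and flasks, including any air spaces. Divide the energy deposited in each voxel by its mass, and run enough histories to resolve the dose differences you care about. Check the map against your chamber readings, then compare doses at the flask positions. Go ahead with local deposition and your existing library.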